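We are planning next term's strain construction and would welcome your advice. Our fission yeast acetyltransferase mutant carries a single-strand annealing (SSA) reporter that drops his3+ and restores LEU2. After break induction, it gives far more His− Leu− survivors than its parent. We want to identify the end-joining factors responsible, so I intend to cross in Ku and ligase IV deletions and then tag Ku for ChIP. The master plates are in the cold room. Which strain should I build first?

Hold the crosses until you know that end joining increased. Colonies with correctly rebuilt LEU2 can fail on leucine-free replicas, so you could spend the term explaining a switch that never occurred. Recover at least 10–20 double negatives per strain from your masters and sequence their junctions, with parental and Leu+ controls. Intact LEU2 lacking the intervening DNA counts as SSA. How often this happens is poorly established. If end-joining junctions account for the excess, start with ligase IV. If SSA dominates, test for delay by following product formation and cutting with qPCR.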